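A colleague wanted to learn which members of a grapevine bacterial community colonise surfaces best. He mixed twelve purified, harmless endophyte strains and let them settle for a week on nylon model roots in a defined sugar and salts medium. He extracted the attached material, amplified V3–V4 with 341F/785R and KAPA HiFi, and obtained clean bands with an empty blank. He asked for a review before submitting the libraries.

Chloroplasts carry 16S genes that standard bacterial primers amplify, so extracts rich in plant tissue can yield mostly host reads. Such samples call for a terminal chloroplast mismatch in the reverse primer, either protected from proofreading by a final phosphorothioate bond or used with Taq. Success differs by lab and needs checking in a pilot.

His roots, however, are nylon, and neither the medium nor the purified strains supply plastids. Changing primers would gain nothing and might cost bacterial coverage. His preparation is appropriate, and he should submit the libraries as they are.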